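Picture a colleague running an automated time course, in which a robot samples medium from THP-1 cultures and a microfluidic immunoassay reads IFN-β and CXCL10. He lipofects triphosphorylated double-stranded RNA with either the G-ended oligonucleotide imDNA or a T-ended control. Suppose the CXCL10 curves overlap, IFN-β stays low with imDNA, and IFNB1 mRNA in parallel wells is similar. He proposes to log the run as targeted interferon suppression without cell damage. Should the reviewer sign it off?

Frequent sampling makes the CXCL10 curve precise, but does not make it a measure of cell damage. Under this treatment, THP-1 cells continue translating CXCL10 while most protein synthesis, including that of IFN-β, shuts down and viability declines. The reason CXCL10 is spared remains open. Overlapping curves are thus just what damaged cultures can produce, whichever instrument reads them.

The run needs companion wells that examine the cells themselves. One set should go to MTT at 20 hours. Because the interferon transcript is there without its protein, a second set should receive a 10-minute pulse of puromycin, at 1 µg/ml, 6 hours after lipofection. He should immunoblot for incorporated puromycin, correct for total protein, and compare both oligonucleotide groups with untreated and cycloheximide-treated cells.

The CXCL10 curves can stay in the record as valid measurements of release. The reviewer should withhold approval of the interpretation and, if either new measurement is reduced, have CXCL10 removed as the workflow's health control.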